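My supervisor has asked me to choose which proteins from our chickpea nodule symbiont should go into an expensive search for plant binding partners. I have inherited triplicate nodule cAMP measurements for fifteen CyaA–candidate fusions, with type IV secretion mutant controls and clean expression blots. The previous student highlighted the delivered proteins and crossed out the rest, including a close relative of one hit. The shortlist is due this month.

The controlled hits can go forward, but I can't accept the crossings-out yet. Every construct has CyaA at the N-terminus, so triplicates just repeat any obstruction, and clean blots won't reveal it. Some substrates need C-terminal CyaA, even though signals generally lie there. That relative might simply prefer the opposite end from the hit.

I'll relabel the rejects as inconclusive, build candidate–CyaA for each with the same promoter and vector, and rerun the blots and controls. Anything consistently above background and clearly lower in the mutant joins my shortlist.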